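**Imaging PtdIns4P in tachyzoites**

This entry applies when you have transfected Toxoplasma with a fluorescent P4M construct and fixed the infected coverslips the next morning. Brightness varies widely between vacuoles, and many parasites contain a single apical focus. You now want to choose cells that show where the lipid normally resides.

People usually pick bright, healthy cells, but abundant P4M can create a Golgi-like cluster of dense granule cargo without slowing growth.

1. Stain GRA3 alongside probe-free parasites, because cargo reveals the disturbance.
2. Score granules as dispersed, clustered or absent in that channel alone, so the probe cannot sway you.
3. Map only at probe brightnesses where granules match the controls, since dimmer cells are less disturbed.
4. Prefer GOLPH3, checked likewise, because it binds more weakly.
5. Report probe-dependent clusters as induced, since counting them exaggerates the apical pool.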